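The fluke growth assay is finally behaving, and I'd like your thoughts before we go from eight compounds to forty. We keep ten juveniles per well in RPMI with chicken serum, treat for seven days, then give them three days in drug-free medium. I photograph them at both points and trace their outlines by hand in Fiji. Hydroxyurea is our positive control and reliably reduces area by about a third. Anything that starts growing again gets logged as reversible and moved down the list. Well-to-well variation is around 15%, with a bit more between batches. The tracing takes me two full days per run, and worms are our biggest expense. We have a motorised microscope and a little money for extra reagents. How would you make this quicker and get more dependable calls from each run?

Stop demoting compounds on regrowth alone. After a week of high-dose hydroxyurea, juveniles can enlarge again while dividing cells remain scarce. Your compounds may or may not do likewise, so check with EdU, and automate the tracing to save time.

1. Pilot a 24-hour, 500 µM EdU pulse ending on day 10, then stain only day 7 hits and controls. Call hits reversible only if labelling also recovers towards age-matched vehicle levels, and retest those already demoted.
2. Scan whole wells and segment with ilastik or a Fiji macro, validating against your existing tracings.
3. Image on days 0, 7 and 10, comparing each well with its own baseline. Short videos add motility without costing worms.
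4. Randomise positions, normalise to each batch's vehicle and hydroxyurea controls, and treat wells as replicates. At 15% variation, duplicates suit triage, but confirm hits with four wells across two batches.
5. Follow hits for seven to ten days after washout and repeat EdU before ranking, since three can miss slow recovery.

Resample existing measurements to see whether five or six worms per well would suffice.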